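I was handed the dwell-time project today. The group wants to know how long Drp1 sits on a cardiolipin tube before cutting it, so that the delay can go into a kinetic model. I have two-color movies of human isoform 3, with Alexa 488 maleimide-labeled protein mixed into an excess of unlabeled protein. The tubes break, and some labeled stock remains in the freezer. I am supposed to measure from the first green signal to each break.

My clock starts when labeled molecules arrive, which may not be when a working scaffold forms. Ordinary Alexa 488 maleimide labeling leaves Drp1 with essentially no lipid-stimulated GTPase activity and can spoil binding. The breaks could be entirely the work of protein I cannot see.

Before timing anything, I will test the frozen stock by itself. I need malachite green rates for 1 µM protein and 1 mM GTP at 37 °C, with and without 100 µM lipid as 25:75 cardiolipin:DOPC liposomes. Wild type goes alongside for absolute rates. A with-to-without ratio near one disqualifies the stock. So does failure to stay on tubes after a ten-minute incubation and wash.

If it fails, I need new movies. C-terminal mEGFP at 0.5 µM plus 0.5 µM unlabeled Drp1 is one workable choice, though GFP costs activity at either end. BODIPY-FL iodoacetamide may keep stimulation, but I would watch for aggregates. Other groups' experience conflicts, especially over tag position, so any replacement gets both tests. I will extract delays once its mixture cuts like unlabeled Drp1 at matched radii.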